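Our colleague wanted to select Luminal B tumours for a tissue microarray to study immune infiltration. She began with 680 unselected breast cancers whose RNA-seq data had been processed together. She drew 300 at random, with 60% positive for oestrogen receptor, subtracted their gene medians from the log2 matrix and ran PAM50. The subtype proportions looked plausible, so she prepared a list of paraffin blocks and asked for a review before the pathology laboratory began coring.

The list should be regenerated before any tissue is used. Plausible totals can conceal unstable individual labels. Because many tumours resemble two centroids almost equally, a different 300 would relabel something like 5% of the cohort, changing which blocks are cored. Matching receptor proportions does not remove this noise.

She should keep her present labels as a starting point and calculate, across all 680 tumours, the mean log2 expression of each gene in each subtype. The new reference for a gene is the sum of its subtype means divided by their number, with Normal-like omitted if it has few members. She should subtract this from the original matrix and rerun the centroid assignment. The random draw then acts only through the provisional groups, whose means barely move when a few members change.

Repeating both passes with ten seeds should give pairwise agreement near 99%. Any block whose label still changes, or whose two best correlations are close, should be marked on the list. Such tumours may be truly intermediate, and a steadier label does not settle their biology.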